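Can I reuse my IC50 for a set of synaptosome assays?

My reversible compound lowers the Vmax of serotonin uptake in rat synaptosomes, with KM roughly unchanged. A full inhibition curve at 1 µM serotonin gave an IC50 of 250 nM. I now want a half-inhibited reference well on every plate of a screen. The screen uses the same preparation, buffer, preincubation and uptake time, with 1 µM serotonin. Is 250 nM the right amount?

Yes, use 250 nM. Kinetics like yours can mislead when you move an IC50 between substrate concentrations. Extra serotonin puts more transporters in the inward-facing state, so a compound favoring that state gains potency even though KM looked constant. But you measured at 1 µM and will screen at 1 µM under matching conditions. The mix of conformations is therefore the same, and any state preference is already built into your number. Add the compound as planned, subtract nonspecific uptake, and expect about half the vehicle signal.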